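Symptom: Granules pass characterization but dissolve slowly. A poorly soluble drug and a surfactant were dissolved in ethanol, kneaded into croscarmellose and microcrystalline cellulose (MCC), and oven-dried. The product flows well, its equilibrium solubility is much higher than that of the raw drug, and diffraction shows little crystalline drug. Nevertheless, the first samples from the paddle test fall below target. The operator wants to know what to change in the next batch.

Possible cause: The MCC was present while the drug solution dried. This can hold release below that of a simple powder mixture, even when solubility and crystallinity look excellent. Extra surfactant may make no difference.

Remedy: Change the order of addition first. Dissolve one part drug and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol, and knead with about 2.5 parts croscarmellose only. Dry for a day at 40 °C and sieve to roughly 0.3–0.85 mm. Then mix in enough dry MCC to restore flow.

Confirmation: Test the new batch beside a dry blend and a batch of identical composition dried with its MCC, using the same granule size range. If the last has similar solubility to the new batch but releases more slowly, a matrix effect is plausible. Aggregates under electron microscopy would be a further clue, though not proof.

Limits: The recipe rests on ezetimibe alone, and findings vary among laboratories. Drying with MCC speeds up some formulations, so keep the change only if your own curves support it.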